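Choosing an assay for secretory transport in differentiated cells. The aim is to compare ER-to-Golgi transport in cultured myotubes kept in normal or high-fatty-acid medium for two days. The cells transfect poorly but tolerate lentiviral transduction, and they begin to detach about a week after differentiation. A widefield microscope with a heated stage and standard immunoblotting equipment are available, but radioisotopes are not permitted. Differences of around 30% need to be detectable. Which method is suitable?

I would use a lentiviral RUSH reporter, released with biotin, and measure its acquisition of Endo H resistance by immunoblotting. This reports arrival at the medial Golgi and averages over the whole culture, avoiding the difficulty of imaging dispersed myotube Golgi by widefield.

- Transduce and select myoblasts with an ER hook and a glycosylated cargo such as SBP-EGFP-VSVG. Start treatment on differentiation day 3 and assay on day 5, before detachment.
- Use fatty-acid-free BSA as the carrier and matched control, and check viability, since palmitate can be toxic.
- Add 40 µM biotin with 100 µg/mL cycloheximide, then lyse at 0, 10, 20, 30, 45, 60 and 90 minutes.
- Digest with Endo H, including undigested and PNGase F controls, and blot for GFP. Fit the resistant fraction over time to obtain a half-time.

Plan on four to six independent, paired differentiations for a 30% difference, adjusting after a pilot. If cargo is already resistant at time zero, add avidin during culture to capture serum biotin, and wash it out before release.

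The half-time includes biotin uptake and unhooking, which a metabolic treatment might alter, so check that more biotin doesn't shorten it in either medium. Confirm any delay with lentiviral VSVG-ts045, shifted from 40 to 32 °C, which needs no biotin. It is also a good alternative if RUSH remains leaky, although it adds heat stress. Claiming general slowing would need an endogenous cargo too. Live RUSH imaging with a Golgi marker is useful for ruling out altered glycan processing.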